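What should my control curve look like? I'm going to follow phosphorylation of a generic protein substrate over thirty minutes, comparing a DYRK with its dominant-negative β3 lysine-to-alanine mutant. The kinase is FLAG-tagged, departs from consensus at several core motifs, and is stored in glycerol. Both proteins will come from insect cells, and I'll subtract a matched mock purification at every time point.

People will warn you about host kinases sticking to the resin, but your mock accounts for those.

I'd think more about using a slightly modified version of the active ingredient as the negative. Making a reaction less favourable often fails to stop it, and what gets through can be substantial. Microbiome researchers see this when primers biased against plant genes still return mostly plant sequences, because there is so much host template to leak through.

Your substitution is the imperfect barrier here, and product will accumulate from whatever catalysis it permits. Treat that curve as baseline and you'll understate what wild type does.

Be ready for anything from a flat line to half the wild-type slope or more. About half is possible for a divergent DYRK's lysine mutant, though how often that happens is unknown. Its being dominant negative doesn't narrow the range, because a half-active mutant can interfere strongly in cells while much less active ones don't interfere at all. Add an activation-loop tyrosine-to-phenylalanine mutant, a catalytic-aspartate mutant and changes at any unusual loop residues. Run them together at equal enzyme amounts, compare the linear parts of the mock-subtracted curves, and keep a well-behaved mutant with a nearly flat line as your control.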